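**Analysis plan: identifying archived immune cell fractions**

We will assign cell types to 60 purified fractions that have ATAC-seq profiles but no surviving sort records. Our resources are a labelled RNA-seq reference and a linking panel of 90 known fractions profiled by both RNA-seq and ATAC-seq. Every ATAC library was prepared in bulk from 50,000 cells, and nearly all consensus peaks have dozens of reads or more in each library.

Summing accessibility by gene can improve label transfer through paired data when profiles come from single cells, apparently because most peaks go undetected in each cell. Our bulk libraries already measure individual peaks well, so that reason to surrender distal enhancer information does not apply.

We will therefore use normalized peak counts as usual. We will score the linking panel's RNA against the reference, regress those scores on its peaks by partial least squares, and give each archived fraction its highest predicted label. Cross-validation within the panel will estimate accuracy.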